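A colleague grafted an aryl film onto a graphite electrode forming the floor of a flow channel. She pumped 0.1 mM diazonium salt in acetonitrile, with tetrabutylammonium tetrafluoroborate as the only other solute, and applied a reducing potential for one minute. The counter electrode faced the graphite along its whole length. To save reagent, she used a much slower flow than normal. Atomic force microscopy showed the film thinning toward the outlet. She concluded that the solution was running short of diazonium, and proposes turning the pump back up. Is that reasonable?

A profile like this arises when an electrode consumes a dilute reagent faster than the flow replaces it. The upstream graphite reduces diazonium to aryl radicals, and the liquid beside the surface carries less diazonium as it moves on.

Downstream thinning needs another reading when iodide generates the radicals. That reaction also makes iodine, which traps aryl radicals very rapidly. Long residence can then suppress growth even with plenty of diazonium left, and one has to search for an intermediate flow that gives the thickest film.

Her solution, however, contains only diazonium salt and an inert electrolyte. The electrode supplies the electrons, and there is no source of iodine. Depletion is the sensible reading, and she should go ahead as proposed.

1. Prepare fresh solution at the same concentration and mount freshly cleaved graphite. Check that no bubbles are lodged in the channel.

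2. Restore the normal flow, keeping the potential and the one-minute duration unchanged so that any difference can be assigned to reagent supply.

3. Record the current during grafting. Some decay is expected, because the growing film hinders electron transfer.

4. Rinse with clean solvent to remove loosely adsorbed material, and dry the sample.

5. Scratch small windows down to bare graphite near the inlet, middle and outlet, using a force that leaves the substrate intact. Measure the steps with settings that resolve 1 nm, and compare them with the same positions on the earlier sample.

6. If the outlet still lags, raise the flow or the diazonium concentration. Stop when the profile is even enough for her purpose.

She should expect the benefit to level off once supply is adequate, since electrografted films tend to limit their own growth. Turning the pump back up is the right correction.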